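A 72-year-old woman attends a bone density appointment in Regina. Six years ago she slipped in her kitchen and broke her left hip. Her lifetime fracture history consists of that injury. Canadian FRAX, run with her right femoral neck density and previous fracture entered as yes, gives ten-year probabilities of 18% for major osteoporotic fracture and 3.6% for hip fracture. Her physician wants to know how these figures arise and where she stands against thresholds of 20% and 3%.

Begin with how a history becomes a probability. FRAX combines age, sex, bone density and clinical risk factors, allowing for the chance of dying first. Past fractures enter as a single yes or no, so people with different sites and numbers of fractures receive the same estimate if their other inputs match.

For any history group, define R as the observed ten-year fracture incidence, with death as a competing risk, divided by the mean predicted probability. A calibrated estimate is then the FRAX probability multiplied by R. Where the discarded details carry extra risk, R exceeds one.

Among people aged 40 or older with fractures more than two years old, that happens in two circumstances. After two or more fractures, R is roughly 1.3 for major fracture and 1.7 for hip fracture. After one clinical vertebral fracture, it is roughly 1.3 for major fracture only. For other histories it is taken as one.

Now work through her case.

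1. Check the scope. She is 72, her fracture is six years old, and the Canadian model was run with femoral neck density.
2. Count her clinically diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet. She has one, so yes was the correct entry.
3. Check its site. It was the hip, so neither circumstance applies and R is one for both outcomes.
4. Compare the ordinary output with the thresholds. Her 18% is below 20%, and her 3.6% is above 3%.

The seriousness of a broken hip does not justify an extra allowance. FRAX already predicts about the right risk after a lone old hip fracture, possibly because age and low bone density capture the risk in survivors. Her physician should report 18% and 3.6% as calculated and proceed with the usual treatment discussion, in which the hip fracture itself also matters.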